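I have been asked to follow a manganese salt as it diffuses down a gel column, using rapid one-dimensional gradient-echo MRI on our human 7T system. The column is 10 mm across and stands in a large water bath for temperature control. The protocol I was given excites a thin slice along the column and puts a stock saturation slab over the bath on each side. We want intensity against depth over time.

Each point in such a profile is the sum of all surviving signal across the slice, because nothing is phase encoded. Slabs thick enough to cover my bath have gradual edges, so water that looks covered on screen could be counted as gel.

I need to see the strip itself. I will take phase-encoded images with the experiment's timing, plus one with saturation off. For thickness T and gap G, the slab centres belong at ±(T + G)/2. I will begin at G = +10 mm and work downwards, averaging about ten profiles across the column each time. From those I will record half-maximum width, remaining centre intensity and the fraction of signal outside the gel.

A positive gap may suffice, or I may need overlap. Either can dim the gel, so I will stop while its time course still stands well above noise.

The 6–9 mm typical of heads may not transfer to my sample, which is another reason to measure. A 4 mm column would probably require custom sharp, thin bands with thick ones outside them.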